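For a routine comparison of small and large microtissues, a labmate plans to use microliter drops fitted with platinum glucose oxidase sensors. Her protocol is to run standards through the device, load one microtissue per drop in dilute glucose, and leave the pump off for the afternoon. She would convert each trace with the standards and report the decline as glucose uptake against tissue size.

The weak point is carrying a calibration made in moving liquid over to still liquid. Flow removes the hydrogen peroxide that the enzyme generates. Without it, peroxide can gather, contribute current and take hours to disappear, while evaporation adds its own upward drift. Her conversion could therefore show too much glucose and too little uptake.

The most valuable change is to add controls to every run. She needs tissue-free drops with the same volume, glucose and duration, and an electrode bearing hydrogel but no enzyme in each drop. Some setups show little interference, so her analysis can stand if the enzyme-free signal is minor and the blanks give the right glucose after evaporation correction.

If the peroxide signal is large, I would try this first:

1. Calibrate under flow before and after, to obtain the slope S and track its decline.
2. Measure drop volume over the hours of recording and fit V(t) = V0 − E·t.
3. Remove background from the current and calculate y = I·V(t)/V0.
4. Fit y = a·exp(−kP·t) + c·exp(−k·t), which applies if mixing is good, the sensor linear and uptake first order. Exclude fits with complex exponents, which initially rising traces can produce.
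5. Begin with the faster rate as k. If peroxide clears similarly with and without tissue, a peroxide-only drop offers a check on which rate is the clearance constant kP.
6. For a coating that recovers half its peroxide, calculate kS = k − S/(F·V0), using Faraday's constant F.
7. Obtain C(t) = C0·exp(−k·t)·V0/V(t) and uptake kS·C(t)·V(t).

She should expect steeper declines from larger tissues. If, as is likely, greater consumption is responsible, rather than diffusion lags or cells removing peroxide, independently assayed drops will show the same trend. She should harvest some at a few times and base the size comparison on the assay wherever the model departs from it.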